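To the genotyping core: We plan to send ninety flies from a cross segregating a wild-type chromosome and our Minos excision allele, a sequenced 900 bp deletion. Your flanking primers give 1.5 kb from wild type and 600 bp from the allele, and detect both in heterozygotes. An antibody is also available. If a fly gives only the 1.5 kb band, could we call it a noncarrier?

Yes. Excluding candidates on one required sign does call for thought, because real cases without that sign all get rejected. Biochemists who insist that two proteins each pull the other out of an extract lose true partners, possibly because the tags used for capture are buried.

That error needs some true cases to lack the sign. Among fresh Minos excisions they can: a line may give a normal band, retain its exons and still lack detectable protein, so such collections are best stained first.

You, however, are following one known deletion. Every carrier inherits the same missing 900 bp, and the assay sees it in a single copy. Run the PCR with the usual heterozygous and no-template controls, and score flies with only the 1.5 kb band as noncarriers.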